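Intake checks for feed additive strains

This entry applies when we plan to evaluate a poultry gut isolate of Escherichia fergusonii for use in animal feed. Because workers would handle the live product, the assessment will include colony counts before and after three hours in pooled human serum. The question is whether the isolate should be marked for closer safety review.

Test cells from two media, since LB alone can hide resistance.

1. Grow the isolate for 24 hours in LB and in M9 with 0.5% glucose and 1 mM thiamine. Serum kills E. coli Nissle 1917 after LB, yet M9-grown Nissle multiplies, and Nissle from mono-colonized mouse feces resists.

2. Challenge both cultures beside Nissle from both media. The shift is unconfirmed in this species, so Nissle's reversal checks the assay.

3. Mark the isolate as potentially serum resistant if either culture survives, because killing of one cannot offset survival of the other.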